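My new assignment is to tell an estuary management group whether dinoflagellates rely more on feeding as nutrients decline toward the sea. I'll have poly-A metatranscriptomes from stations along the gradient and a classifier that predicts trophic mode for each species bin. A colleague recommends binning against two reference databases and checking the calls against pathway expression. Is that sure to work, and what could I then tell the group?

Yes, it will show whether my calls depend on the choice between those two references, wherever both bins are classifiable. That matters because the database alone can add or remove a predicted seasonal switch in North Sea dinoflagellates. Whether it does the same along my estuary is something I need to test.

It won't guarantee correct calls. Both references could agree on a wrong answer, and a poor one could conceal a real shift. Showing that feeding actually changes would take feeding measurements.

So I need two databases that each contain my main species. I'll use one assembly, one identity cutoff and one classifier, and compare the paired calls station by station. Next I'll total each bin's expression for photosynthesis, carbon fixation, digestion, fatty acid degradation and autophagy, looking for clashes with the calls or known biology. I mustn't use those totals to choose a favourite, since the binning shapes them too.

The group will hear of a predicted seaward shift only if both references yield it and the pathways are consistent. Failing that, I'll present both sets of calls and mark the trend unresolved.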